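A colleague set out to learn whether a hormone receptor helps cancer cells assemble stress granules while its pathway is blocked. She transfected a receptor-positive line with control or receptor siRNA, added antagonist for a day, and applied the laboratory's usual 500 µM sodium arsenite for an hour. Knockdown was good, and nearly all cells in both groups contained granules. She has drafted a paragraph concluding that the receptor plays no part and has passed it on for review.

The images show that both groups can make granules, but the conclusion goes too far. For the androgen receptor (AR), the knockdown effect vanishes above about 100 µM arsenite, probably because strong stress overrides a helper. Halving her dose would not be enough. The informative condition is near 20 µM, where arsenite induces granules only in cells sensitized by the antagonist. I recommend repeating the work as follows.

1. Pretreat with antagonist or vehicle for 24 hours. For AR, use 10 µM enzalutamide.
2. Calibrate in control-siRNA cells, exposing both pretreatment groups to 0, 10, 20, 50 and 100 µM arsenite for 60 minutes. Take the lowest dose giving clear granules with antagonist while vehicle remains at background. This choice matters most. A half-maximal dose from vehicle cells would overshoot, since the antagonist lowers the threshold.
3. Verify that neither agent works alone, and reduce the arsenite if it does.
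4. Compare the granule-positive fraction in knockdown and control under the combination, fixing parallel wells at 30, 60 and 75 minutes. Move these times if controls run faster or slower.
5. Keep high-dose wells solely as evidence that both groups can assemble granules.
6. Blot for G3BP1, YTHDF3, YB-1 and CAPRIN1 to exclude a loss of granule components.
7. Repeat with an independent siRNA, because the suggested window derives from one siRNA in one prostate line.
8. Compare with a protein degrader, confirming that the mRNA survives. An siRNA removes both molecules, and for AR the transcript appears to be the contributor.

If the receptor supports assembly, she should expect fewer positive knockdown cells at 30 and 60 minutes and little difference around 75. She should describe that pattern as delayed assembly, without calling the receptor essential.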